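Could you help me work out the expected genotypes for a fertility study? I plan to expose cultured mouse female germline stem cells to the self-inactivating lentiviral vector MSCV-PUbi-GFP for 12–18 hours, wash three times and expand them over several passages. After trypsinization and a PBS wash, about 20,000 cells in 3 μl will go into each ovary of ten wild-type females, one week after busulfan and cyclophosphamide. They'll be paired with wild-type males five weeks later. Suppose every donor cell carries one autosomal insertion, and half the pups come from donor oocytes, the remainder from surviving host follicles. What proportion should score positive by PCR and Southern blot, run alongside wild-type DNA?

The usual transgene arithmetic comes from breeding hemizygous animals. It assumes a stable insertion in a diploid germ cell, ordinary meiosis, and no movement of the marker between cells. Your cultured stem cells should meet the first two conditions, provided they keep a normal karyotype. Although every donor cell carries the insertion, it sits on only one homologue, so half the resulting eggs will inherit it.

The third condition deserves a look, because virus reaching the host's oocytes could make host-derived pups appear to come from the graft. However, the transduced cells lack the packaging genes needed to make new particles, and the self-inactivating LTR further limits mobilisation. Leftover inoculum would have to survive three washes, several passages at 37°C, trypsin and another wash, then reach oocytes enclosed in follicles. Shifting your result by even a few percentage points would require transducing roughly a tenth of the contributing host oocytes, far beyond any plausible carryover.

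Silencing during expansion or germline transmission could reduce GFP fluorescence, but PCR and Southern blotting detect the DNA whether or not it is expressed. GFP-specific primers and probe will avoid endogenous retroviral sequences, and your wild-type DNA will confirm that specificity.

On your assumptions, expect about 25% of pups to score positive by both methods, since half are donor-derived and half of those inherit the insertion. These will be hemizygous, with both sexes equally likely to be positive. Another 25% will be donor-derived but negative, and 50% will be host-derived and negative. The assays cannot distinguish those two groups, so the donor contribution is about twice the positive fraction.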